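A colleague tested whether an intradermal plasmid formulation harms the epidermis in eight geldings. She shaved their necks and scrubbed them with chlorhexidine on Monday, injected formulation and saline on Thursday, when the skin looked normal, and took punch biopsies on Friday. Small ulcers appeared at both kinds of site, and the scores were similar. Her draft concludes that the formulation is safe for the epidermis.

That conclusion does not follow, because the controls are ulcerated. Shaving and scrubbing can leave horse skin with microscopic ulcers and inflammation days later, however normal it looks, and this injury could conceal an effect of the plasmid. She should report epidermal safety as unresolved. In a repeat, she should prepare all injection sites identically and also biopsy prepared but uninjected skin and untouched skin. Gentle clipping, with shaving postponed until just before biopsy, should leave inflammation little time to develop. That remedy is untested, so she should check it with pilot biopsies.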